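Glycine and alanine raise the melting temperature of purified transporters whose substrates are unrelated to them. This happens in mitochondrial carriers of the SLC25 family, at concentrations in the range of 10 to 50 mM. If you use thermal shifts to find what a protein transports, and count every reproducible rise over buffer as recognition, you risk assigning the wrong substrate and building transport experiments around it. Be alert when glycine or alanine turns up as a hit with a shift of about a degree or less at 10 mM. A real substrate can itself give less than two degrees, so such hits look respectable.

These two amino acids have a stabilizing effect that does not depend on the protein transporting them. Its physical mechanism is unknown. Tight replicates show that a shift is real, but they do not show recognition. Neither does finding that two similar compounds work while others do nothing, so do not infer a preference for small, neutral amino acids from this pair of hits alone.

When a carrier shows such a small shift and unrelated carriers also respond, general stabilization is the likely explanation for the whole shift, although the carrier could also bind the amino acid weakly.

A workable way to sort hits is to vary the protein as well as the compound. Run your hits and glycine at 10 and 50 mM, in triplicate, on your target and on several family members with known, unrelated substrates, using the same buffer, detergent and lipid. Calculate each shift against that protein's own no-compound control, then compare the proteins at each concentration. A substrate can stand out this way: choline stabilizes its own carrier without stabilizing carriers for phosphate, ADP/ATP or dicarboxylates.

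The effect is established for several carriers in this one family. Its size on your protein could differ, so do not subtract a standard background or use one degree as a cutoff. In other families or detergents, do not assume that it is either present or absent, and run the same comparison before interpreting a small shift.

If unrelated carriers shift about as much as your target, do not count that shift as evidence of a substrate. If no other hits remain, report no convincing candidate and broaden the library. If the target's shift is unique or clearly larger, even with glycine or alanine, take that compound to a transport assay.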